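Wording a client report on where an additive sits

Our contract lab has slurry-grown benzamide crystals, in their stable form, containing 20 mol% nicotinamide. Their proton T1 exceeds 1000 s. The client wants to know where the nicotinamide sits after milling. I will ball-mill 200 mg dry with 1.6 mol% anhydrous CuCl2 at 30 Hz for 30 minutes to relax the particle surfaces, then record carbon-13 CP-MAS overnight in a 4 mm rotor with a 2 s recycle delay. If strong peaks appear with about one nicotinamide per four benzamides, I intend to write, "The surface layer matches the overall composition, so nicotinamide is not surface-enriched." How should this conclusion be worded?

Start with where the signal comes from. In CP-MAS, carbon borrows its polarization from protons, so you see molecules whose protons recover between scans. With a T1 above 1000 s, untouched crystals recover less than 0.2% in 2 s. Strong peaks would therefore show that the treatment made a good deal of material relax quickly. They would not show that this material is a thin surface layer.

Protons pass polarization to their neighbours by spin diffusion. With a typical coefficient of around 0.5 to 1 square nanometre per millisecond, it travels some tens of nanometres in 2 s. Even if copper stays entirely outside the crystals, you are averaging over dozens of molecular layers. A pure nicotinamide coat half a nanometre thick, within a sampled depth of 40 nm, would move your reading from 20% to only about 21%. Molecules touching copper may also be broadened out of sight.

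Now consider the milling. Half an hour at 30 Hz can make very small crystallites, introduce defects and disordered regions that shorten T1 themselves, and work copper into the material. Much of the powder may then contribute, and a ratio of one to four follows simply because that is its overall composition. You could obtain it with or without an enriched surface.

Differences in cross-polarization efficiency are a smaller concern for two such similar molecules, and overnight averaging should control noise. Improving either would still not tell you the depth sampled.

Is any of the powder actually left out? To stay silent, a region would have to lie well beyond spin-diffusion reach of every copper site and relaxing defect. Milling repeatedly breaks crystals and presses fresh, copper-bearing faces together, so the middle of a final particle need not be far from copper at all.

That makes complete relaxation plausible, but the actual rate is something only measurement could supply. On the limited experimental evidence for this kind of solid, dry milling at your loading and settings tends to take the proton T1 of the crystalline bulk down to around a second. After 2 s, interiors and surfaces alike have recovered most of their polarization. You should therefore expect a spectrum of essentially the whole sample, in which one to four simply repeats what went into the jar.

Write: "The milled powder contains approximately one nicotinamide per four benzamides by CP-MAS. This is a bulk measurement, interiors included, and says nothing about surface enrichment." Since uneven milling remains a risk, record a short saturation-recovery series on the packed rotor and quote its T1 alongside.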